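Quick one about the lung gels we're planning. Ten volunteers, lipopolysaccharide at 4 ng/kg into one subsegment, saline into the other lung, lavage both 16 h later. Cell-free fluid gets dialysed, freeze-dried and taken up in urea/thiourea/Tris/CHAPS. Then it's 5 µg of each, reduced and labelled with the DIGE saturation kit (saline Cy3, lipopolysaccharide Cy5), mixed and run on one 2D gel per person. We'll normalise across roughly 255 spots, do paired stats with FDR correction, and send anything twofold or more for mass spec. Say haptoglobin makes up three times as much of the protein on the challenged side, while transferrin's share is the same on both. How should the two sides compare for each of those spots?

You're loading 5 µg from each side, so each spot reports that protein's share of the total. Any overall rise in lavage protein after lipopolysaccharide drops out, and both samples run in the same gel, so their spots can be compared directly.

Since Cy5 always goes with the challenged lung, a dye preference would line up with treatment. But the saturation dyes use the same maleimide chemistry and are added in excess to label the reduced cysteines essentially to completion. A given protein should therefore carry the same number of labels in either channel, and its cysteine content cancels in the ratio. An overall difference in brightness or scanner gain is removed by normalising across the 255 spots, provided most keep roughly the same share. Haptoglobin and transferrin both contain cysteines and should be well above background, so any remaining dye bias should be small beside a threefold change.

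Expect haptoglobin's normalised Cy5/Cy3 ratio to be about 3, or roughly +1.6 on a log2 scale, probably across a train of spots. That clears your twofold threshold and, if reasonably consistent across the ten volunteers, should survive FDR correction and go for mass spec. Transferrin should come out at about 1 and won't be picked, even if its concentration in the original lavage rose along with total protein.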